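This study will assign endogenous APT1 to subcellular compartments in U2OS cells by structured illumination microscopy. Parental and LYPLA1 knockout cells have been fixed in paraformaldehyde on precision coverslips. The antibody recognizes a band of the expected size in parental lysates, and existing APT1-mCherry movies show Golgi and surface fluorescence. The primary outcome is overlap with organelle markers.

Higher resolution cannot recover an epitope that routine permeabilization leaves hidden. Samples will therefore undergo denaturing retrieval instead, using 5% SDS in Tris-EDTA (pH 9.0) for 30 minutes, followed by 95°C for 5 minutes and PBS washes before labeling.

Overlap will be scored primarily against TOM20, because the expected location is mitochondrial. The mCherry distribution is probably tag-driven and will guide neither optimization nor region selection.

Since success varies between laboratories, both genotypes will also receive conventional Triton staining. A preparation qualifies for analysis only if its signal is absent from knockouts.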